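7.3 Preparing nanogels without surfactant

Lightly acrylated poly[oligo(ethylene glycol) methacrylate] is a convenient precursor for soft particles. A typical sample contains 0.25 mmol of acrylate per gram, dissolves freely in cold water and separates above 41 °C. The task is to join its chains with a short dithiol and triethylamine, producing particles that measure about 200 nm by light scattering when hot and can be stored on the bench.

Dissolve the polymer (0.5 mg/mL), dithiol (0.125 mmol per gram of polymer) and catalytic amine together in tetrahydrofuran. In a fume hood, promptly drip this solution into three volumes of well-stirred deionized water at 70 °C, and continue heating, vented, for two hours. Precipitating the components together is thought to trap the reagents beside the acrylates. Merely heating them in water can yield equally small particles that redissolve when cold. The procedure has not been widely tested, so confirm that cooled particles swell and still scatter light.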